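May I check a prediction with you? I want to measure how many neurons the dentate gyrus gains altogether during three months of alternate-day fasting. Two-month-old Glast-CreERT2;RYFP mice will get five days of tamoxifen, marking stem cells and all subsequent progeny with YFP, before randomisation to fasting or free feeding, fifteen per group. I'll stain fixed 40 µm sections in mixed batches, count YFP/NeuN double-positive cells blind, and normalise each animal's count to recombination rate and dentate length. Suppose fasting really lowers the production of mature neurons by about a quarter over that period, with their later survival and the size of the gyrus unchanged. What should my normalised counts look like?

Let's put the timescales side by side. We have about thirteen weeks of diet, and a new neuron needs roughly three to four weeks to mature. That leaves around nine or ten weeks of births contributing to the YFP/NeuN count. The label is inherited without dilution, and new neurons remain a small minority of granule cells, so we expect neither fading nor saturation.

Could pooling those weeks hide a late increase? It could conceal the time course, but we are asking about the total, and we have supposed that this falls by a quarter. Any late burst of mature neurons is already included in that sum. A pulse label would answer a different question.

We also miss neurons from precursors that had already passed the Glast-expressing stage at induction. These mature mainly in the first few weeks in both groups, so our count somewhat understates absolute addition. It would shift the ratio appreciably only if fasting affected that early cohort very differently, and we have no particular reason to assume so. Incomplete recombination is simpler: labelling precedes randomisation, so its efficiency should match, and we correct for individual variation.

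For illustration, suppose controls produce 1,000 neurons per unit length and fasted mice produce 750. At 60% recombination we count 600 and 450, and normalisation returns 1,000 and 750. With later survival and gyrus size unchanged, we should expect the fasted mean to be about 75% of the control mean, with some overlap between individual animals.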